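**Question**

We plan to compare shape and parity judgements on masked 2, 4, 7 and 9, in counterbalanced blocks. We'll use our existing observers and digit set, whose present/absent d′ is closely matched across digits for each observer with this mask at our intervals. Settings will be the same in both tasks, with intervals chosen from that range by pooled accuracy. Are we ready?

**Best answer**

Comparisons between groupings can be distorted by something else that the members share. Disease genes, for example, owe part of their unusual network position to their biological functions. With masking, the candidate is visibility: if the best-hidden digits share a response, seeing nothing probably helps that judgement alone.

That requires unequal detection, and yours is matched under the conditions you'll use. The guessing gain is proportional to the difference between the categories' chances of being seen, so it is negligible whichever answer people favour.

Go ahead. Choose common intervals that keep both tasks off floor and ceiling, and compare accuracy within observers as planned.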